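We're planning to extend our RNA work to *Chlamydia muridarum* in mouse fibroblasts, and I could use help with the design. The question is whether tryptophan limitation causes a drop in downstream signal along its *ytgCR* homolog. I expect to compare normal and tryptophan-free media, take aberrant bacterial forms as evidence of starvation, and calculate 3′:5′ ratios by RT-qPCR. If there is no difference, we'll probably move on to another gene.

Don't abandon the gene on that evidence. In *C. trachomatis* L2, taking away tryptophan produces persistence without decreasing the *ytgCR* ratio, yet the ratio does decrease under indolmycin or interferon-gamma. Visibly starved bacteria are therefore no guarantee that you have tested for polarity.

Split one fibroblast line among normal medium, tryptophan-free medium, and tryptophan-free medium with 120 µM indolmycin, an inhibitor of tryptophan tRNA charging. Start and finish all treatments together. Check your homolog for the three adjacent tryptophan codons and, if they are present, put one amplicon before them and one after. As a reference, treat L2 in HeLa cells with the drug-containing medium from 8 to 28 hours after infection, which does lower the ratio relative to fed cultures.

Is indolmycin certain to work in your species? No. It works for L2 in HeLa and HEp-2 cells, but neither the response nor the dose is established for *C. muridarum*.

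Run the comparison anyway. Use plain withdrawal if it lowers the ratio, retain indolmycin if only that does, and troubleshoot dose, timing and primers if neither does.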